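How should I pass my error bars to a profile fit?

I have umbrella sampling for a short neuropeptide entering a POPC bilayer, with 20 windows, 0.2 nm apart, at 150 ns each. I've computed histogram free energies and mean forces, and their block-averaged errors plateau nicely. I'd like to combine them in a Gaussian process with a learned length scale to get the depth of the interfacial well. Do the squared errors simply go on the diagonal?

Keep those errors for comparison, and let the fit infer one noise variance for histogram values and another for forces. A plateau shows that you have measured sampling error well, but the diagonal must also absorb kernel mismatch and numerical error. If it is too small, the length scale can collapse as the curve chases residuals, spoiling your well depth.

With K the joint squared-exponential covariance of values and slopes, use

C = K + blockdiag(σf²I, σd²I) + jitter,

P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹.

Here H labels each value's window and is zero for forces. Score your observations y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], adding log densities from broad normal priors on the logarithms of length scale, amplitude, σf and σd. Sample all four with the No-U-Turn sampler, check convergence, and average the profiles, counting both conditional variance and spread between draws.

Expect noise above your block errors. Evidence across systems is thin, and fixed noise may suffice with a well-matched kernel, so compare with WHAM where sampling is good. Distrust length scales far below 0.2 nm.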